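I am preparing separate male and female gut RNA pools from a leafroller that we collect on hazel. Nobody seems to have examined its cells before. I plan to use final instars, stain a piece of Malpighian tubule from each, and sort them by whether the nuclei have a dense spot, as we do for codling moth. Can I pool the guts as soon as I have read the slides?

Identify testes or ovaries as you remove each gut, and pool on that basis. A spotless final instar could be female. In *Lobesia botrana*, for example, the W chromatin spot is obvious in third instars but shrinks or disappears in large fifth-instar nuclei, despite good staining. Close relatives differ, so codling moth cannot vouch for your species, which might even lack a W. To find out whether slides would suffice, blindly score final instars of known sex. Until those females reliably show the spot, keep unconfirmed negatives out of the male pool.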